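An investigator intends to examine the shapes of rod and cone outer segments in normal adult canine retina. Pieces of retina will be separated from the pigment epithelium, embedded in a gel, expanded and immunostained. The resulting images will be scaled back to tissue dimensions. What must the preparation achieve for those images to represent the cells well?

An expanded image shows whatever survived peeling and gel processing, enlarged. Dividing by the expansion factor corrects only uniform enlargement. After 15 minutes in 4% paraformaldehyde, dog outer segments end up severely damaged and unevenly swollen, so no single divisor restores them. They must be protected beforehand. They may tear during dissection or give way in the gel. Which happens is unresolved, so fixation should finish ahead of both. Longer fixation preserves them better and still permits about fourfold expansion. Therefore, fix the eyecup for 3 hours in 4% paraformaldehyde and 24 hours in 2%, and only then punch and peel.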